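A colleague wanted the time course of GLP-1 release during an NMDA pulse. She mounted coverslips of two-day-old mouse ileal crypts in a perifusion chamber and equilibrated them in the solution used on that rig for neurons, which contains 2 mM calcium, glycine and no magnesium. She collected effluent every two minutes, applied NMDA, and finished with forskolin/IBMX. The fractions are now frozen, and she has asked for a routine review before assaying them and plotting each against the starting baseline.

The first question is whether the crypts were still on the glass. Established crypts can detach quickly without Mg²⁺, even with calcium present, probably because their integrins require it. Under flow, departing crypts would lower later release, while cells landing in a collection tube would burst on freezing and could mimic a secretory peak. Dividing by baseline corrects neither error. Without a record of attachment, this run should be repeated.

She should wash and perifuse with 1.2 mM Mg²⁺ by default. To relieve some channel block, she can run spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM, using the real flow rate and duration. The lowest level that matches 1.2 mM for crypt retention in fixed fields, LDH leakage, basal release and the forskolin/IBMX response can then be used for stimulation. This check matters because the detachment has been described only informally, with no safe threshold.

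Future fractions should be spun before freezing, and every coverslip recounted. An absent response with Mg²⁺ present would not rule out receptors.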